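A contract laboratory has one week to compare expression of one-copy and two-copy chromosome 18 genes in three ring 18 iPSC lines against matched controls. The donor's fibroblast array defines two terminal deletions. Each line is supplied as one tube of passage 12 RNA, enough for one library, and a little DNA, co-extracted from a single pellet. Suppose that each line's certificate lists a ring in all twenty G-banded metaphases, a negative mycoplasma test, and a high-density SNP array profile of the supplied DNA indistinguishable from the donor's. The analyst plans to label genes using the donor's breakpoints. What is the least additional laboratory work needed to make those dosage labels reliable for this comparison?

The serious threat to these labels is that ring chromosomes are unstable in dividing cells. An iPSC line can lose its ring and duplicate the normal homologue, restoring two copies of the deleted genes, and such cells can overtake a culture within several passages. A ring can also acquire further deletions or duplications. Donor fibroblast breakpoints alone would therefore be weak grounds for labelling, and twenty metaphases only exclude mosaicism above about 14% at 95% confidence, in whichever culture was karyotyped.

The SNP array, however, was run on the supplied DNA, which came from the same pellet as the RNA. No passages separate the cells that were genotyped from those whose expression will be measured. Replacement of the ring by a duplicated homologue would have erased the terminal deletions and removed heterozygosity along the chromosome. Monosomy, a doubled ring or a substantial new deletion would have shifted intensities and allele frequencies. A profile indistinguishable from the donor's excludes each as a major population.

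What could remain is too small to alter the labels. An undetected 5 to 10% of corrected cells would raise mean dosage in the deleted regions from 1.0 to at most about 1.1 copies, moving the expected expression ratio from 0.50 to 0.55. Breakpoint uncertainty on a dense array is typically kilobases to tens of kilobases, which touches perhaps a gene at each boundary. Copy-number PCR or a repeat array would spend scarce DNA and time remeasuring the same material, while fresh karyotyping or FISH would describe different cells.

No additional laboratory work is needed. Label the genes using the donor's breakpoints and proceed with the libraries. I am confident in this, because the existing arrays already establish dosage in the very cell populations that supplied the RNA.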